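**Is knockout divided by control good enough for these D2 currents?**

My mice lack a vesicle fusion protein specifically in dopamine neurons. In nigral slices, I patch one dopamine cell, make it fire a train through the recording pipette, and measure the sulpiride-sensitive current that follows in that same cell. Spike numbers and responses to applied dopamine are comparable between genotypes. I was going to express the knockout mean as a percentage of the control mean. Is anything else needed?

**Accepted answer**

Your calculation suits this experiment.

The time to worry is when people evoke these currents with a stimulating electrode in the tissue. That also fires nearby norepinephrine fibers, which still have the deleted protein and add their own D2 response. It is a modest part of a normal current but may approach half of a knockout's. The remedy there is to suppress those fibers in both groups with the α2 agonist UK14,304, demonstrate recovery with idazoxan, and compare what the agonist left.

You trigger spikes through the patch pipette, so the stimulus is confined to one dopamine neuron. There is no recruited norepinephrine input to remove.

Get one mean sulpiride-sensitive amplitude per animal, average those within each genotype, and multiply the knockout-to-control ratio by 100. Bootstrap whole animals for the uncertainty, because cells from one mouse are not independent. Your spike and dopamine controls already address unequal activation and responsiveness. In the paper, call it remaining D2 current, since current and release are not necessarily proportional.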